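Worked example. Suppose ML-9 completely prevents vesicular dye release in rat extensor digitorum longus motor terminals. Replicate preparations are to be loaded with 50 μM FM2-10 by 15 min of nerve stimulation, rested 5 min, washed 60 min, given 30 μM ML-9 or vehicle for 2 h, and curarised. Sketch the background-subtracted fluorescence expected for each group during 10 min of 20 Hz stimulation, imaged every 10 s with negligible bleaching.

The vehicle trace should fall, and the ML-9 trace should stay essentially flat. Plot fluorescence as a percentage of its prestimulation value against time, from 0 to 10 min. Start both curves at 100%. Draw the vehicle curve dropping most steeply over the first few minutes and then flattening towards a low residual level, and draw the ML-9 curve as a horizontal line near 100%.

Both groups take up dye before any drug is added, so they should start with similarly labelled vesicles. In vehicle, stimulation at 20 Hz makes those vesicles fuse, and FM2-10 escapes into the bath, where it barely fluoresces. The decline slows as labelled vesicles are used up. With release completely prevented by ML-9, the dye stays inside the terminal. Curare blocks postsynaptic receptors and keeps the muscle still while allowing exocytosis to continue.

Could dye washing off surface membranes add a downward drift that looks like release? That would require an appreciable amount to remain when imaging begins. FM2-10 is relatively hydrophilic and leaves exposed membranes within seconds, and these preparations have had a 60 min wash followed by another 2 h of incubation. Anything still bound after three hours will come off too slowly to matter over 10 min.

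With bleaching also negligible, the widening gap between the two curves represents the vesicular dye release that ML-9 prevents.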